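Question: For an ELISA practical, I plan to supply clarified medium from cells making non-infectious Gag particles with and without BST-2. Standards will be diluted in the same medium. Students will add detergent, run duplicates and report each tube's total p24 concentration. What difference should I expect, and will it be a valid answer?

Best answer: Interference from the medium is the usual concern, but your matched standards handle it.

Assays that respond to two sources can mislead, as when a contaminating enzyme's NADH consumption is credited to respiratory complex I. Likewise, free antigen probably explains why 5–8-fold in medium can accompany roughly 20–40-fold in pelleted particles. Labs differ on that, so anyone claiming a particle ratio should check it and regard the medium figure as a probable minimum.

The error requires attributing the total to particles, however. Your students are reporting total p24, and free protein rightly counts. Expect severalfold less with BST-2, depending on your cells. Dilute into the standard range, read the medium directly, and report supernatant antigen.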